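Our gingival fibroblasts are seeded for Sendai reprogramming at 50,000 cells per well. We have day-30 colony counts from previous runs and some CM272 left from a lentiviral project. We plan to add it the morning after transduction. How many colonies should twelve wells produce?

The natural estimate is 12 × baseline colonies per well × 3, borrowing the lentiviral gain. But CM272 only assists factors already present, so that estimate must also be multiplied by s, the share of normally productive cells still supplied with them. With lentivirus, s stays near one. Sendai needs ongoing RNA replication, which the drug's interferon response probably blocks, so s and the entire yield can be zero. Extra wells cannot compensate. Leave CM272 out, or pair it with episomal plasmids. The evidence is slim, so check it in a few spare wells against vehicle.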